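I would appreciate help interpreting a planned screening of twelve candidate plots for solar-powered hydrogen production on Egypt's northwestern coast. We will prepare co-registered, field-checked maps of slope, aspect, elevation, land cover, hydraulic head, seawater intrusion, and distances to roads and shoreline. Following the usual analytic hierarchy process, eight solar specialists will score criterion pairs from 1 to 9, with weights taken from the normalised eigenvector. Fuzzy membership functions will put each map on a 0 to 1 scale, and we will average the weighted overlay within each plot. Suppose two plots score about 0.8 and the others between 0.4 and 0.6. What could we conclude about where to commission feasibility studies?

The leading plots stand about 0.2 above their nearest possible rival, so each concern can be measured against that gap.

The specialists' judgements could be inconsistent. Eight criteria require 28 comparisons each, and a few circular preferences would be unsurprising. The usual procedure checks this through a consistency ratio below 0.1, corresponding here to a principal eigenvalue below about 9, and pooling eight experts dampens individual slips. Moreover, transferring 0.05 of the total weight between criteria changes the gap between two plots by at most 0.1. Erasing the lead requires transferring at least 0.1, and roughly 0.2 or more for realistic plot contrasts, compared with an average weight of 0.125. Ordinary inconsistency is unlikely to do that.

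Sunlight is absent from the maps, but annual irradiation along this coast probably varies by only about 5 to 10%. It matters greatly to project yield while doing little to distinguish these plots, so including it would be unlikely to reverse the ranking.

Averaging can also conceal a locally unusable area, because good access compensates numerically for steep ground or unsuitable cover. However, reducing a typical tenth of a leading plot to zero would only lower its score from 0.8 to about 0.72. Roughly a quarter would have to be lost to reach 0.6, and an obstacle that large should be evident on the field-checked maps.

The two plots scoring about 0.8 are therefore the justified first choices for feasibility studies, being clearly the most suitable of the twelve on the chosen criteria. The others can be held in reserve, with little importance attached to small differences among them. The scores express relative suitability, leaving water supply and treatment, permits, hydrogen output and cost for those studies to establish.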